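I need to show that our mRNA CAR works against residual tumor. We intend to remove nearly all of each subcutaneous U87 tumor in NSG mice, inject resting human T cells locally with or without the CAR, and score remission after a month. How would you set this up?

Resting, unexpanded T cells clear most or all such remnants with no CAR, leaving your endpoint almost no room to show benefit. Activate and expand both preparations for about five days, adding mRNA the day before injection. Controls will still clear around half, so dose at surgery (day 0) and on day 5, then compare log bioluminescence with same-donor mock cells across days 2–8. This timing works for a triple mRNA CAR product but isn't established for other CARs. Begin there, and keep imaging for relapses and late responses.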